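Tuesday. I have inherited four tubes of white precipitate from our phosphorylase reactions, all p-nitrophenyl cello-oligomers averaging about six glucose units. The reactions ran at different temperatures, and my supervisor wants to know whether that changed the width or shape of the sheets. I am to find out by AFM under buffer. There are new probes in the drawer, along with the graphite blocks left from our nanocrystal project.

The natural first move is to let a dilute drop adsorb onto graphite, since it holds nanocrystals and might grip the aromatic label. But there this material tends to give soft, round features that the tip follows badly. Their height looks about right, so I could easily blame the reaction temperature for their shape. All four batches will go on mica, where I can expect rigid sheets.

I will put 60 µL at 4 mg/mL in water on 1 cm² of freshly cleaved mica and leave it to dry for 16 hours at room temperature. Tomorrow I will rinse with deionised water, blow off droplets gently with carbon dioxide, and paint a nail polish border. Once that sets, I will add 220 µL of 50 mM sodium acetate, pH 5.0. Skipping the drying is tempting, but that route is untested.

I need gentle tapping, with a probe near 0.25 N/m and 5 nm radius, and I will count only lone sheets that survive a rescan. The evidence on supports is thin, so I may view one batch on both. My sizes will describe mica-bound, dried and rehydrated particles.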